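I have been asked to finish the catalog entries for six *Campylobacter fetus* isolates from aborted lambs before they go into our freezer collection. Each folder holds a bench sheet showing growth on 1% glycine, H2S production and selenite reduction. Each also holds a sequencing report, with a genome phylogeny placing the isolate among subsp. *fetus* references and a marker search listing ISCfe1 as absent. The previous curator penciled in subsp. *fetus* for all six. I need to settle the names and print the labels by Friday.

Both mammalian subspecies can grow on 1% glycine, because tolerance in *venerealis* extends to about 1.1%. Its biovar intermedius also shares the positive H2S and selenite reactions of *fetus*. That matters whenever a name rests on those bench tests alone, so I should check what these names rest on.

If the sheets were all I had, and genetic typing were out of reach, I would pour a series such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, counting blood in the final volume. I would inoculate duplicates from a McFarland 1 suspension alongside genetically typed controls, incubate microaerobically for about three days at 36–37°C, and accept *fetus* only with growth beyond 1.1% and both reactions positive.

But these folders contain genome phylogenies. An isolate's position in the tree does not depend on how it fares on a plate, so a tolerant intermedius strain would still have fallen among *venerealis*. The missing ISCfe1 agrees with the placement. That marker has rare exceptions, but phylogeny is what resolves them, and I already have it. Extra plates would only give me a presumptive answer to a question that better evidence has settled.

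I can therefore catalog these as I normally would:

1. I will match each vial's identifier to its bench sheet and sequencing report.
2. I will enter all six as *C. fetus* subsp. *fetus*, giving genome phylogeny as the basis.
3. I will record the ISCfe1 result and link the sequence files.
4. I will copy in the biochemical observations, specifying that glycine was tested at 1%.
5. I will print the labels and log the freezer positions.

The penciled names stand, and nothing needs to go back into the incubator.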